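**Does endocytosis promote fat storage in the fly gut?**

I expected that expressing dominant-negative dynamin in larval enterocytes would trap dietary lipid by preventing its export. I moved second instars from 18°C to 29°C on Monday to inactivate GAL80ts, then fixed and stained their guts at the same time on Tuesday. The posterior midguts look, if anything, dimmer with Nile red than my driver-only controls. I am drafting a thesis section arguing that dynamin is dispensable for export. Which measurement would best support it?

**Best answer:** Look at 6 hours before writing that section. Your Tuesday guts cannot show whether export was blocked, because this manipulation produces only a temporary pile-up. Droplets become more abundant by 3 hours and are large and widespread around 6, then dwindle markedly by 24. Dynamin also supports some delivery to the plasma membrane, so prolonged inhibition might reduce fat uptake. That remains a hypothesis, and it is not established whether late triglyceride truly falls below control levels.

Take both genotypes at 0, 3, 6, 9, 12 and 24 hours, using prewarmed food. The evidence for the window is qualitative, and this series will locate it under your conditions. Choose the earliest point with loading like that seen after lipophorin knockdown. Collect pools at that interval, staggering their start times, and quantify triglyceride relative to polar lipid. Use spare guts to work out how much internal standard to add.

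An early excess would support impaired export, especially if lipid transfer particle collects at enterocyte boundaries while lipophorin staining stays the same.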